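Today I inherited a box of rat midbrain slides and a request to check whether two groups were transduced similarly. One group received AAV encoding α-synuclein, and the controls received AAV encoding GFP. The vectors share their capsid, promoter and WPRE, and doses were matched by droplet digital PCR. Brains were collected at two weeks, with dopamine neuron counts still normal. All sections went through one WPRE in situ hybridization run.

What matters most is to measure background-corrected optical density in the same anatomical region, with identical settings for every rat. Ordinary densitometry suits these slides.

I did stop to consider the control. When a vector has no open reading frame, its RNA tends to give faint puncta, probably through nuclear retention or quicker decay. It can look underdosed beside a cell-filling coding transcript, even at a higher dose and even when the coding vector kills neurons. In that case I would rely on spread and vector DNA. But this control encodes GFP, so both vectors make translated messages, and that cause is absent. Neuron counts are normal too, so cell loss should not skew the comparison.

My plan is therefore the usual one.

First, I'll have the slides coded and select evenly spaced sections at matching levels through the nigra.

Second, I'll image them with fixed illumination and exposure, checking that the darkest cells are not saturated.

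Third, I'll outline the nigra from anatomical landmarks, so that the stain does not decide the region's size. I'll note any misplaced injections as I go.

Fourth, I'll convert pixels to optical density, which is log10 of blank-field intensity divided by tissue intensity. I'll average within the outline and subtract the value from comparable unlabeled tissue.

Fifth, I'll average the sections to obtain one value per rat, then report the ratio of group means with a confidence interval. I'll agree on an acceptable range before decoding, since a nonsignificant difference alone would not establish similarity.

The stain is only semiquantitative, and two coding messages can differ somewhat in stability, so I won't make much of a small gap. If the GFP group is markedly paler, though, I'll treat that as a real warning and examine the stock, injection records and staining. If density and placement agree, I'll report comparable transduction.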